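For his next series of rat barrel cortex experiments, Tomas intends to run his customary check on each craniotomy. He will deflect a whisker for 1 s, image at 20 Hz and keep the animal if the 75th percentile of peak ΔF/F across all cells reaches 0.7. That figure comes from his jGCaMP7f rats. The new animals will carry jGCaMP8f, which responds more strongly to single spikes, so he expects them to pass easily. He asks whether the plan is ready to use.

The pass mark needs its own calibration, because a larger single-spike response does not guarantee larger stimulus-evoked peaks. In mouse visual cortex imaged at 30 Hz, 8f gives substantially smaller grating peaks than 7f. That ranking is not universal, so Tomas should treat the ratio for rat whisker responses at 20 Hz as unknown. Keeping 0.7 risks discarding sound animals, and borrowing the mouse ratio would be a guess.

He should record control rats expressing 8f, with his own deflection and frame rate. Keeping baseline, neuropil correction and cell inclusion unchanged, he should take each cell's peak at its preferred deflection and calculate the 75th percentile across all cells. If this disagrees with his 7f values, the first thing to try is multiplying 0.7 by the ratio of the 8f summary to the 7f summary under these conditions.

I recommend that he use the first few rats with clear windows and healthy tissue as those controls, then accept or reject later craniotomies against their range.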